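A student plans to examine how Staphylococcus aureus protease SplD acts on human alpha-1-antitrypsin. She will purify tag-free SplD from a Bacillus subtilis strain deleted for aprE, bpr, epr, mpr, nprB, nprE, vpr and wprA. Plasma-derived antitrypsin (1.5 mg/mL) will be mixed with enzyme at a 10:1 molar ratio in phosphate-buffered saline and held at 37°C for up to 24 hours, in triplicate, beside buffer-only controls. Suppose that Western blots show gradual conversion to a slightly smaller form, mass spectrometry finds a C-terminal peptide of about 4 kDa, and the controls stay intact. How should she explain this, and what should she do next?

Let's follow the antitrypsin. We start with roughly 29 µM of it and 3 µM SplD. Its exposed reactive-centre loop is the easiest place to cut, and a protease attacking there either becomes trapped in a covalent complex or escapes, leaving a spent inhibitor. Trapping would give us a larger band and could consume only about a tenth of the antitrypsin. Escape lets conversion continue, giving a slightly smaller chain and a C-terminal piece of about 4 kDa. That piece normally stays tucked into the protein until we denature it. It is then easily lost from the blot but visible by mass spectrometry, so our two observations fit together.

Could something else be cutting? The intact controls exclude spontaneous breakdown and active proteases in the plasma product, but they cannot exclude a passenger in the SplD preparation. A contaminant at 0.1% of the enzyme would need roughly ten thousand turnovers in a day, which an efficient protease could manage. However, our host lacks its eight main extracellular proteases, including the neutral metalloproteases that would be the strongest suspects. Any remaining protease must reach the preparation, survive purification and escape inhibition by excess antitrypsin. That is possible, but much less likely than slow cleavage by micromolar SplD.

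So we should read this as SplD cleaving antitrypsin in or beside its reactive-centre loop, treating it mainly as a substrate and probably inactivating it. Next we map the bond from the peptide's exact mass and sequence, and test whether neutrophil elastase inhibition falls in step with cleavage. An identically purified catalytic serine-to-alanine SplD mutant should leave antitrypsin intact, confirming the attribution. Finally, we measure the rate at lower enzyme concentrations and in plasma, because slow cleavage at this dose does not establish importance during infection.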